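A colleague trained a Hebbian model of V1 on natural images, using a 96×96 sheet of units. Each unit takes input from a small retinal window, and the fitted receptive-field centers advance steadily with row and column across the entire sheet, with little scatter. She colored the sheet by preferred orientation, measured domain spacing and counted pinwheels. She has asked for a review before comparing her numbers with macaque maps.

Coloring a model's sheet misleads when position on the sheet does not track position in the image. That happens in topographic ICA, where distant clusters can view the same spot with different orientations, and the domains disappear once units are plotted at their receptive-field centers. Here the fitted centers advance steadily across the whole sheet. The sheet is already a smooth map of visual space, so replotting would show essentially the same pattern. Her approach is appropriate, and she can complete it in the usual way.

1. Take each unit's preferred orientation θ modulo 180°, and flag units whose tuning is too weak or poorly fitted to give a reliable value.
2. Display θ on the sheet with a cyclic color scale, so that 0° and 180° share a color.
3. Form the complex map z = exp(2iθ). If noise requires light smoothing, apply it to z and report the width, because averaging raw angles gives errors at the wraparound.
4. Subtract the mean of z, compute its two-dimensional power spectrum, and average over directions. The reciprocal of the peak frequency, in cycles per grid step, is the domain spacing Λ.
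5. Locate pinwheels where the zero contours of the real and imaginary parts of z cross. Confirm that orientation turns through 180° around each, and leave out any border strip distorted by edge effects.
6. Calculate pinwheel density as NΛ²/A, where N is the count and A is the analyzed area in squared grid steps.
7. Compare this dimensionless density with macaque maps processed in the same way, and repeat over training seeds to show how much it varies.

Her methods section should mention the orderly progression of the centers, since that justifies treating the sheet as cortex. The comparison can go ahead on the sheet as she planned.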